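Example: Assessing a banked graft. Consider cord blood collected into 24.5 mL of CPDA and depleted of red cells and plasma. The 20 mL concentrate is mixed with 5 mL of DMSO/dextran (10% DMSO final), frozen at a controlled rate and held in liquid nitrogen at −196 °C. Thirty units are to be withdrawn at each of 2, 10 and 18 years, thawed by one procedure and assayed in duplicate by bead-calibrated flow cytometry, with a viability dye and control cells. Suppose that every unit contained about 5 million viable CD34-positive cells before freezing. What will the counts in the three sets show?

The first question is whether cells gradually die in storage. At −196 °C the concentrate is far below its glass transition, roughly −120 °C, so diffusion, enzyme activity and ice growth have effectively stopped. Even a 10% difference between 2 and 18 years would require about 0.7% loss annually. Background radiation contributes only some tens of milligrays over that period, far too little for this. Repeated warming could cause damage, but units kept submerged should not experience it.

The additives and handling act on a different timescale. DMSO is toxic to warm cells and causes osmotic stress on dilution, while thawed granulocytes release DNA that can trap cells in clumps. Together with freezing injury, these effects can cost an appreciable fraction, but each unit meets them once, whatever its age. Citrate, dextran and the bag have no plausible continuing action on the frozen cells.

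The measurement could also mislead, because counting beads can stick to tubes in protein-poor diluent and inflate the calculated count, while debris complicates gating. A common procedure should make such errors similar across sets, and control cells should expose substantial assay drift over the years.

The three sets should therefore show essentially the same viable CD34-positive count, with no meaningful decline from 2 to 18 years. As a rough estimate, each will average 3.5 to 4.5 million per unit. The shortfall from 5 million reflects freezing and thawing, so the pre-freeze count overstates the yield of old and young units about equally.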